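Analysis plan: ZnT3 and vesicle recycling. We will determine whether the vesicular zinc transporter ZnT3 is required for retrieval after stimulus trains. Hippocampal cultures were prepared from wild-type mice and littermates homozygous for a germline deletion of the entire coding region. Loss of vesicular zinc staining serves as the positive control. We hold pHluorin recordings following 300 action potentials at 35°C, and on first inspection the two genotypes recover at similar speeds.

A failed control process can mislead when a protein is only partly removed, because the remainder may suffice for something else. With clathrin, for example, retrieval can survive on about a quarter of the normal amount, when transferrin uptake is mostly gone, yet collapse near an eighth. Results on that point vary among labs, and anyone using partial depletion should check by plotting each process against measured protein.

Here, the coding region is absent from both alleles from conception. There is no leftover protein to sustain retrieval, so we will compare genotypes directly without a depletion series.

We will confirm genotypes and zinc staining, normalize traces as (F − baseline)/(peak − baseline), and fit initial decay slopes in percent per second. Slopes will be averaged per animal, and the knockout to wild-type ratio reported with its 95% confidence interval. If the interval excludes slowing of 20% or more, our chosen margin, we will conclude that ZnT3 is dispensable for retrieval under these conditions. That conclusion will not address developmental compensation or ultrafast endocytosis.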